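When you compare KEGG module completeness across bacterial genomes, keeping only KOfam-derived calls does not make your KEGG Ortholog (KO) lists reliable. Some KOfam profiles, built from very few sequences, have no bit score threshold. KofamScan and anvi'o skip them by default. MicrobeAnnotator v2.05 accepts their hits without a score filter, and so makes roughly 13% more calls than KofamScan. These extra calls are poorly supported, and many have e-values above 1.

Completeness scores rise in about one module in eight, yet the number of near-complete modules barely changes, so totals hide the problem. Where one KO completes a module, one bad hit is enough. Carbapenem resistance, for example, appears complete across unrelated families, largely through hits that align poorly with the references.

List the KOs without thresholds in the KOfam release you used, and match your calls against them. If none appear, nothing needs removing. Otherwise, inspect their e-values, remove those calls and recalculate completeness, using each protein's accepted hit with the lowest e-value. Leaving them out roughly halves the rate of conflict with eggNOG-mapper, an independent annotator. It also discards any real members of these families, so treat modules that change as unresolved rather than absent.

If you need these KOs, a workable approach is to score each profile against its own training sequences and restore only hits reaching the lowest score. Anvi'o offers this option. It restores very few calls, and their accuracy isn't established.

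For profiles that have thresholds, keep passing hits and rescue near misses, as anvi'o does. For each unannotated protein, collect hits from the unfiltered results with an e-value of at most 1e-5 and a bit score of at least half the threshold. If they all name one KO, assign it. These cutoffs work, but aren't known to be optimal.

Expect roughly 13% more annotated genes and a similar gain in near-complete modules. Completeness rises most often in poorly studied families, and seldom in Enterobacteriaceae. For over half of rescued calls, eggNOG-mapper offers no KO. Where it makes a prediction, about nine in ten agree in broad function, against nearly all standard calls. Dropping the one-KO rule recovers more corroborated calls, but far more uncorroborated ones.

Agreement between annotators doesn't demonstrate enzyme activity. Behavior in later software versions, archaea and unbinned metagenomes isn't established, so check there too.

Whichever annotator you use, remove or rescore unfiltered thresholdless hits before comparing modules. If a conclusion depends on a short module or a rescued call, examine reference alignments, conserved domains and neighboring genes before reporting it.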